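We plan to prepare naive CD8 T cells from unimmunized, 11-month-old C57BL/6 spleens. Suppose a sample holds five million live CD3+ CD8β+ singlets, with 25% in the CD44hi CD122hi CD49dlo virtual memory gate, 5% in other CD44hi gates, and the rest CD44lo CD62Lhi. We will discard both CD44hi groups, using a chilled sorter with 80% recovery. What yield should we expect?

Dead cells often inflate yield estimates, but this starting count includes only live ones. The calculation does, though, treat a marker-defined group as one cell type, and such groups can conceal others. In wounded zebrafish larvae, some cells glowing with a macrophage reporter are really neutrophils.

Likewise, the virtual memory gate can hold Ly49+ regulatory cells, particularly in middle age. Findings vary between laboratories, so check with a Ly49 split if you ever need a true virtual memory count. For the mixture to matter here, however, its members would have to go into different tubes. Both are CD44hi and both go to waste, whatever their proportions.

Calculate as usual. Naive cells make up 70% of five million, or 3.5 million. Sort with the existing panel and, at 80% recovery, expect about 2.8 million.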